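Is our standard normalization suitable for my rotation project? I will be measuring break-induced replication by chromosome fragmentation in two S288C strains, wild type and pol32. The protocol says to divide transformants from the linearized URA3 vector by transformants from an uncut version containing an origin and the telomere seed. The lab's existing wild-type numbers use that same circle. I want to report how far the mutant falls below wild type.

Yes, it is suitable. A seed-bearing circle becomes a problem when pif1-m2 is in the comparison, because it can give no colonies in that mutant. Then every strain, including wild type, needs measuring against seed-free pRS416. You have only wild type and pol32 in S288C, and the usual circle is a usable control in both.

Transform each strain in parallel with equal amounts of cut vector or circle, such as 100 ng. Divide the cut-vector count by the circle count, and express pol32 relative to wild type. Changing plasmids would cost you comparability with existing numbers, so keep the protocol.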